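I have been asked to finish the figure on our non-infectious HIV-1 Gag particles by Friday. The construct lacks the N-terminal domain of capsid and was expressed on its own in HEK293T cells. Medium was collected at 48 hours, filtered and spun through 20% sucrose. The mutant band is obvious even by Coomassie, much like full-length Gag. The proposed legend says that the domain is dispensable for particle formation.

I can't write "dispensable" until I have seen particles. Gag that fails to assemble can still pellet this strongly, probably as aggregates on shed membrane. I'll repeat the transfection alongside full-length Gag and empty vector, and fix cells at 48 hours for thin-section electron microscopy. Spherical buds and free shells about 100 nm across would justify the legend. Broad, dense membrane patches alone would point the opposite way, and I would then image the pellet too. Friday's legend will read: "Released in pelletable form; particle formation not yet determined."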